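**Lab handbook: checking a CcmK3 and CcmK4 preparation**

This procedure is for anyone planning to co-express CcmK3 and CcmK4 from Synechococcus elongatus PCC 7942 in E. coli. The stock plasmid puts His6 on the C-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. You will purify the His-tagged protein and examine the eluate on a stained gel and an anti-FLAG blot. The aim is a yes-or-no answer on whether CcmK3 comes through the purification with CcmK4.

1. Use the stock plasmid unchanged. Same-end tags weaken the signal for the Synechocystis versions of these proteins, but S. elongatus CcmK3 co-purifies with His6-tagged CcmK4 wherever the tags sit.
2. Confirm CcmK4 on the stained gel, because the blot is meaningful only if bait was captured.
3. Blot beside a CcmK4/CcmK4 control and an eluate from separately expressing cells combined before lysis. These show that detection works and reveal background.
4. Expect a comparatively faint CcmK3 band, which is normal for this pair. If it is absent from the combined-cell lane, record a yes.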